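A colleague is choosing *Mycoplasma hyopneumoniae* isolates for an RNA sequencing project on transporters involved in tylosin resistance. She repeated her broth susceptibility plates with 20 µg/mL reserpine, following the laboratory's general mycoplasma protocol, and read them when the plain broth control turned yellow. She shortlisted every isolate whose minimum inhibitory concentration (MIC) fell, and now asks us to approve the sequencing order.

The order should wait, because the shortlist may reflect sensitivity to reserpine. At 20 µg/mL, this compound suppresses *M. hyopneumoniae* without any antibiotic. Treated wells acidify late, so reading them against plain broth can understate the MIC. The size of that bias is unknown, and no correction factor will rescue these plates.

She should repeat them at 5 µg/mL, including reserpine-only and solvent-only controls for each isolate. Strong candidates should still stand out, since drops of several hundredfold are possible at that dose with normal growth.

Tolerance is documented only in closely related laboratory strains. In parallel, she should therefore compare 0, 5, 10 and 20 µg/mL in antibiotic-free, solvent-matched broth, reject any dose that delays yellowing, and verify the highest remaining dose with daily colony counts over four days. If none passes, she needs a lower range.

The new shortlist should require a reproducible fall of at least fourfold at the validated dose, interpreted alongside 23S rRNA sequences. Even then, elevated ABC or MATE transcripts would provide only correlative evidence.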